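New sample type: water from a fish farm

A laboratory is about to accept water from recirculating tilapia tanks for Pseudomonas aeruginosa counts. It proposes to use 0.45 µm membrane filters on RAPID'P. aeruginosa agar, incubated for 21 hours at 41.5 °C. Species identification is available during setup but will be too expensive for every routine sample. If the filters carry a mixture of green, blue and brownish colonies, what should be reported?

Growth on the filter may overstate the count. In treated wastewater effluent cultured this way, about a quarter of blue, green or brown colonies cannot regrow directly on the same agar, and almost all of those are other organisms. Most genuine colonies in effluent are also brown-tinged. If tank water behaves similarly, accepting everything will include false positives, while rejecting brown will miss the target. Find out before choosing a routine.

1. Pick 30–40 colonies, covering blue, green, brown and brown-tinged types.
2. Streak each on both RAPID'P. aeruginosa agar and a non-selective medium such as LB agar, at most eight per plate.
3. Incubate at 41.5 ± 1 °C for 21 ± 3 hours.
4. Using the LB growth, identify those that failed on the selective agar and some that survived, for example by MALDI-TOF mass spectrometry.

If the failures are other organisms and most survivors are P. aeruginosa, restreak routinely, count the survivors and identify any you store. Otherwise, or if hardly anything fails, omit the regrowth screen and base reports on colonies identified from non-selective agar.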